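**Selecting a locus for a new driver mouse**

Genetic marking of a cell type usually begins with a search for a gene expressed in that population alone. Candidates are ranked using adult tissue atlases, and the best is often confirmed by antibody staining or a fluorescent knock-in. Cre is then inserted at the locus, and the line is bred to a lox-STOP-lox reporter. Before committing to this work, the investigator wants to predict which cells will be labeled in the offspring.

The prediction must cover each cell's ancestry, because recombination is inherited while adult stains and direct reporters reveal only recent activity. Tnfrsf17 (BCMA) illustrates the gap. Although adults express it only in antibody-secreting cells, it appears briefly in 4- to 8-cell embryos, and a constitutive BCMA-Cre labels ubiquitously.

Tabulate the candidate's transcripts separately for oocyte, zygote, each cleavage stage, morula, blastocyst, implantation and early post-implantation. Any early signal raises the possibility of body-wide recombination and favors a direct reporter or adult CreERT2 induction. Transcripts alone are inconclusive, so always confirm with a reporter cross.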